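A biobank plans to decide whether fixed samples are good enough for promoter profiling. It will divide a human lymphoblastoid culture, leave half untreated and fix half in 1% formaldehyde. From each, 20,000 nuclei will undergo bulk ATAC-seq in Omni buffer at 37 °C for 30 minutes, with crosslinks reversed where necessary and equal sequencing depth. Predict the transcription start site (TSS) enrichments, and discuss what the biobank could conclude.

Model answer: Two unlike preparations are being judged at a single setting that was developed for one of them. Such a contest partly measures how near each happens to be to its optimum. Plant-wall-digesting pectate lyases show this well: a capable one can barely mark a leaf in a shared buffer, yet soften it at its own preferred pH.

Here the shared setting is temperature, and it favours the native nuclei. They should score more than twice as high as the fixed ones. The biobank would blame the entire gap on fixation and might reject a usable collection.

Much of that gap is avoidable, because 55 °C raises TSS enrichment about 1.5-fold in fixed nuclei while lowering it in native ones. Crosslinks may protect chromatin from heat, but this is untested, and the evidence covers one line. The biobank should tagment both preparations at both temperatures for 30 minutes, expecting native nuclei at 37 °C still to lead. It should record mitochondrial fraction and enhancer coverage, which both worsen somewhat in hotter fixed reactions, and judge the fixed material's promoter performance at 55 °C.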